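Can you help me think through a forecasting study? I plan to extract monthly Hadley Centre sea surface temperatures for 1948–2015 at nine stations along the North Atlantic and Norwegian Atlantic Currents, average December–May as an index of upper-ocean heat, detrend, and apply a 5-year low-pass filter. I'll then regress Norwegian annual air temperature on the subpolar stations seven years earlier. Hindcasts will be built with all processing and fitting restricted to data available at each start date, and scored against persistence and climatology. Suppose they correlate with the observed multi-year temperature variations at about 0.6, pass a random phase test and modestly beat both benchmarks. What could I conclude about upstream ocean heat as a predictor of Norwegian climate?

The signal begins as heat stored in the subpolar upper ocean, of which only the surface temperature is recorded. Deep mixing ties the surface to that reservoir through most of December–May. Spring stratification could weaken the link, making the averaging window a possible concern. However, May supplies only a sixth of the mean, anomalies persist between months, and smoothing suppresses short-lived surface noise. To change the conclusion, spring would need a large, independent multi-year signal, which is unlikely.

As the water travels north, some heat mixes away or escapes to the atmosphere, and only part influences Norwegian air. Those losses weaken the relationship and are already reflected in the score. Shared slow forcing could also contribute to both temperature records, which limits claims about the mechanism without removing predictive value.

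The measured signal then passes through detrending, filtering and regression. These steps could import future information, but restricting all of them to data available at each start date closes that route. Smoothing leaves relatively few independent values, so 0.6 is imprecise, although the random phase test accounts for autocorrelation and the persistence comparison addresses simple local memory.

The results would support concluding that upstream ocean heat, as indexed by December–May subpolar surface temperature, gives modest, real skill in predicting multi-year Norwegian temperature variations about seven years ahead. The correlation corresponds to roughly 36% of the variance in those smoothed variations over the tested period. This is consistent with northward heat transport, though it neither proves that mechanism nor implies equal skill for individual years.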